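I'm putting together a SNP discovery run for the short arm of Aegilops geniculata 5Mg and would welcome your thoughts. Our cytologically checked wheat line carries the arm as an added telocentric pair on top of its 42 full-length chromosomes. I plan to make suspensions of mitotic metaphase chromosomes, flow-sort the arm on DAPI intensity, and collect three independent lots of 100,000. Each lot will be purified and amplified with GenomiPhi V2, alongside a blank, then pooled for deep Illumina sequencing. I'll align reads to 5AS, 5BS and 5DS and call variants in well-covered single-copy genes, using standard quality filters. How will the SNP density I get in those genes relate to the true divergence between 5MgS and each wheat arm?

The first thing I'd weigh is wheat carry-over, since DAPI reports DNA content rather than identity. Your telosome is much smaller than any intact wheat chromosome, so it should form a separate peak, with contamination mainly from broken chromosomes and chromatids. Even at an illustrative 10–15%, that material is spread over roughly 16 Gb, while the target is a few hundred megabases. Each wheat locus would get well under 1% of the target's depth, far too little to change consensus calls. FISH on a sorted aliquot would confirm purity.

Fixation, staining, laser exposure and amplification could also damage or miscopy the DNA. However, each lot supplies tens of nanograms and at least 100,000 templates per locus, so scattered lesions and errors from the proofreading phi29 polymerase will not become consensus variants. GenomiPhi will give uneven coverage and some chimeras, which mainly cost you callable sequence. Pooling three lots helps with the random part of that.

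Finally, alignment can lose the most divergent reads. At the few percent divergence roughly expected in these genes, a normal mismatch-tolerant aligner should retain most, with some loss in variable introns. Align to each arm separately so that homoeologues don't compete for reads.

I'd expect your SNP density to track true divergence in those genes closely, perhaps slightly underestimating it, and to support comparison among 5AS, 5BS and 5DS. Count homozygous differences per callable base over the same orthologous regions. The figure describes single-copy genes, so it will be lower than divergence across the whole arm.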